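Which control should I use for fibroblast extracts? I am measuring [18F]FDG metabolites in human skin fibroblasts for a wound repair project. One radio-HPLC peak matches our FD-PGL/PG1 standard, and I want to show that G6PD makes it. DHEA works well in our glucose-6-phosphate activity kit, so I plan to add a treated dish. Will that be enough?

No, because your kit cannot predict even which way that peak will move. DHEA and G6PDi-1 can push it up, along with uptake, while silencing G6PD shrinks it and silencing the alternative enzyme, H6PD, does little.

Repeat the lysate assay using FDG-6-phosphate, with and without DHEA. Above all, knock down each enzyme separately, blot for both at around 72 hours, and label the living fibroblasts. Claim G6PD only if its knockdown lowers the peak. Reports conflict and the support comes from cancer lines, so confirm the direction yourself.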